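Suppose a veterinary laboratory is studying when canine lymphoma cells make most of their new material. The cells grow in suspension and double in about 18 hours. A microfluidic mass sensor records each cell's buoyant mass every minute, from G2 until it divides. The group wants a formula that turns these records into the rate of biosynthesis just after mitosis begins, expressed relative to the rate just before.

Begin with what the sensor weighs. Each component contributes its mass minus that of the medium it displaces. Water contributes almost nothing, leaving macromolecules and small solutes. The slope divided by mass is therefore r = b + s, where b is net biosynthesis and s is additional solute gain.

In steady G2, r is approximately b. After mitotic entry, animal cells swell by about 10–20%, possibly through ion uptake, so s may become positive. An 18-hour doubling time gives about 1% growth in 15 minutes, so just 0.15% extra mass would inflate r by about 15%. Showing that translation rises puts no useful bound on s, and dry mass contains the same solutes.

Define R = r(mitosis)/r(G2). Then:

R(vehicle) ≈ [b(mitosis) + s]/b(G2).

Two unknowns require a second measurement. If an inhibitor removes s without altering b:

R(inhibited) ≈ b(mitosis)/b(G2).

This is the better proxy for the wanted quantity, and mean R(vehicle) − mean R(inhibited) estimates the swelling-associated term.

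To obtain it, weigh cells every minute in vehicle or the sodium–proton exchange inhibitor EIPA, starting with 10 µM from one to four hours before mitosis onward. Fit each cell's last 30 minutes of G2 and first 15 of mitosis, dividing slopes by window mean masses. Use 4–10 minute sliding fits to exclude the slowdown approaching metaphase, and validate entry timing independently of swelling.

Both assumptions need testing. Removal of s requires a dose that suppresses swelling, judged by volume or density. Constancy of b requires preserved G2 growth and unchanged translation. Give unarrested cultures ten-minute O-propargyl-puromycin pulses with and without EIPA, normalising prophase cells, which carry both phospho-histone H3 and cyclin A, to same-sample G2.

An excess lost with translation unchanged is swelling-associated. If translation falls too, the terms cannot be separated. A surviving excess favours biosynthesis.

The evidence comes from one mouse line, so s must be measured in these cells and may be zero. EIPA also affects pH and macropinocytosis, and b remains net of secretion.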